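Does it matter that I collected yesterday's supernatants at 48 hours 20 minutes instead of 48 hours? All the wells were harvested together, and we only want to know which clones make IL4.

No, it doesn't matter. Twenty minutes is less than 1% of a 48 hour incubation, and any change in accumulated IL4 will be much smaller than ordinary well-to-well variation. Because everything was harvested together, the clones are still directly comparable.

Write down the actual harvest time and run the assay as planned, calling positives against your medium blank and unstimulated wells if you have them. If you aren't assaying within a day or two, freeze the supernatants at minus 80°C, keeping a spare aliquot so you can retest any borderline clones.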